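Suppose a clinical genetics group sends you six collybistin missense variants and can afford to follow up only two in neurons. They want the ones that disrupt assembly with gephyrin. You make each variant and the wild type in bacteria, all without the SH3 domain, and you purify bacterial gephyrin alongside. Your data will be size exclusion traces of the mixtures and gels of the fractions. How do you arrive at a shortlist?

A rushed screen would label all six variants defective, including any harmless ones. Why? You would naturally pick the clean gephyrin trimers, and in plain buffer even wild-type collybistin without SH3 fails to stay with those through the column. Your shortlist would reflect which peak you pooled.

First, then, get the wild type to assemble. Keep gephyrin's higher oligomers, at about 1.2 MDa, as a second pool. Try both pools with and without Folch brain lipids solubilized in dodecyl maltoside, with proteins and lipid near 17 µM each, for 30 minutes on ice. Spin, and run Superose 6. Either the oligomers or the lipids should give you a void complex, apparently over 5 MDa, and the two together give most.

Now test every variant against one batch of higher oligomers, with and without lipid. Calculate the proportion of collybistin band intensity in the void, and rank it relative to wild type. Run each variant alone with micelles too, because lipid shifts collybistin unaided. Experience with this assay is limited, so confirm the order with fresh protein before recommending anything.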